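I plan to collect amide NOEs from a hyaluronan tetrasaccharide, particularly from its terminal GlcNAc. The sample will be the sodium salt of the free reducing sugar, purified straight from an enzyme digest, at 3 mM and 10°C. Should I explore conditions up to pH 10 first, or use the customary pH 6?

A customary setting can mislead when it was worked out for a different class of molecule. That happens when this sugar is reductively aminated with 2-aminobenzoic acid. Observing its aniline NH together with the opened ring's amide is reportedly best at pH 9.4, well beyond what generic exchange rates suggest, so that derivative calls for a wide screen and a shift comparison with pH 6.

Your free reducing sugar, however, is the very material that the custom serves. It has no aniline NH to accommodate. Alkali would speed its amide exchange and could epimerize or degrade the terminal residue that interests you. Prepare it at pH 6 in 95% H2O and 5% D2O, and collect the NOESY as usual.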